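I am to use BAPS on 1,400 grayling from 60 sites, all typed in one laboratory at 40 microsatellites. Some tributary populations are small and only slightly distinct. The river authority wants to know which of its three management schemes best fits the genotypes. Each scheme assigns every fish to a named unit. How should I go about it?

Allele sizes that differ between laboratories would be the usual concern, but one laboratory handles everything here.

So many fish, with faint minor groups, make me think of searches that agree only because they start alike. When BAPS hunts for clusters, a modest maximum K gives it a coarse starting partition, and it can overlook small populations on every run. That failure needs a search, though. My three candidates are already written out, fish by fish, and their log marginal likelihoods are calculated analytically, so no starting point enters into them.

I will simply score each scheme once, with identical fish, loci and likelihood model. With equal priors, exponentiating the difference between two scores gives their posterior odds. I will report the winner as the best of the three.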